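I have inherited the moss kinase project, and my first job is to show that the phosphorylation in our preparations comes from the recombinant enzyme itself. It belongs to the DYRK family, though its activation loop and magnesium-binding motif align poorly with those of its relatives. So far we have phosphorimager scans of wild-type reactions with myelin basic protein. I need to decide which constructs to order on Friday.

The usual first move is to change the β3 lysine to alanine and call it dead. With motifs this odd, however, half the activity could survive, and I might wrongly blame a contaminant. Even strong dominant negativity in moss wouldn't reassure me, since half-active mutants can interfere where inactive ones don't. Precedent is thin, so I'll measure it. I'll order lysine, catalytic-aspartate and several activation-loop substitutions, compare equal amounts with wild type under linear conditions, and subtract a mock preparation's signal. A soluble, intact mutant near background becomes my control.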